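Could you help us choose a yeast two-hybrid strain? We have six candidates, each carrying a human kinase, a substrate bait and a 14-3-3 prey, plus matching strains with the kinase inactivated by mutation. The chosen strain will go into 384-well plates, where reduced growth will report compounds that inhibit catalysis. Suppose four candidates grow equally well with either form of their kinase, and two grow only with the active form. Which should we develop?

Drop the four. Growth with a dead mutant is a poor reason to reject a hit when you are asking what a kinase does in human cells. PAK5 works dead in yeast, for instance, but needs activity to raise estrogen receptor α phosphorylation when overexpressed in HEK293 cells.

In your assay, however, yeast growth itself must report catalysis. Growth in those four strains doesn't track activity, whatever their kinases do in human cells. Take the other two forward, and develop the one that separates active from dead kinase more reproducibly.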